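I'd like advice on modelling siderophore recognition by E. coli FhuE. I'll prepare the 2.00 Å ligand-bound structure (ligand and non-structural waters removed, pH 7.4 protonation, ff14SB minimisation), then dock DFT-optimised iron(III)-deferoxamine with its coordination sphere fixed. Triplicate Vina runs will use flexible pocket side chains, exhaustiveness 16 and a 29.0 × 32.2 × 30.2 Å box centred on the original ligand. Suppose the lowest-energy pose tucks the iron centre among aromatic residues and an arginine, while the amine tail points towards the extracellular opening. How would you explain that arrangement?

The iron in ferrioxamine B is already enclosed by six hydroxamate oxygens, so its position cannot reflect bonding between the metal and the protein. That also makes Vina's crude treatment of metals tolerable here. You have fixed the coordination geometry, and the pocket mostly meets the organic shell around it.

Three hydroxamate anions balance iron(III), leaving a compact, neutral core that can sit beside an arginine without net charge repulsion. The guanidinium can donate hydrogen bonds to the hydroxamate oxygens, while the aromatic side chains pack against the methylene linkers and may add hydrogen bonds of their own. The terminal amine takes no part in chelation and is protonated at pH 7.4. Pointing outwards would keep it hydrated and away from the arginine, although Vina selects this pose through shape and contacts, without explicit electrostatics.

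I would describe it as a plausible binding mode in which FhuE recognises the ferric hydroxamate core and leaves the tail free. Overlay it on the crystallographic ligand to identify the contacts they share.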